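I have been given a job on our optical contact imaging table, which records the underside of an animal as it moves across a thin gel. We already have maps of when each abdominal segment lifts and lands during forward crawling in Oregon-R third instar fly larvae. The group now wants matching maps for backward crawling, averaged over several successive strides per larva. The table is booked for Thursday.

Successive strides are my real problem. Whatever the instrument, larvae seldom reverse for more than two waves, and prodding is momentary. I need a stimulus that travels with them, so I'll knot one filament of dental floss around the thorax, denting the cuticle without cutting it, and leave it there during imaging. That should give runs of 3–10 backward waves, with abdominal phasing like the isolated nervous system's. The right tightness isn't established, so I'll practice on spare larvae before Thursday. My maps will be labeled constriction-induced and cover only the abdomen.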